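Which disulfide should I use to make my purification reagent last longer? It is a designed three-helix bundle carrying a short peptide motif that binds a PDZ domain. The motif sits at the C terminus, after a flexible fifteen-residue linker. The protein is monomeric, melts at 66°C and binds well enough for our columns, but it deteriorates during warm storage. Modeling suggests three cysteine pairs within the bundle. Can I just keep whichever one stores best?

Yes, choosing by storage stability is reasonable for this construct.

The choice needs more care when the helices hold a grafted motif in its binding shape. A bundle can be folded and heat resistant while its helices sit slightly out of place. Tying their far ends can then reposition the motif and sometimes improve affinity more than tenfold, so you would spread crosslinks across the bundle and rank them by binding.

Your motif, however, hangs from one end of a long flexible linker. A small shift in helix packing will not pass through that linker to change the peptide's shape, so there is no reason to search the scaffold for an affinity gain.

Check that each pair has a Cβ separation of about 3.5–4.5 Å and can adopt a χ3 near ±90°. Express and oxidize the variants, then use nonreducing SDS-PAGE and size exclusion to reject any that form linked dimers. Store the rest warm alongside the parent, and keep the one that retains the most soluble monomer. Finish with your usual column binding check.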